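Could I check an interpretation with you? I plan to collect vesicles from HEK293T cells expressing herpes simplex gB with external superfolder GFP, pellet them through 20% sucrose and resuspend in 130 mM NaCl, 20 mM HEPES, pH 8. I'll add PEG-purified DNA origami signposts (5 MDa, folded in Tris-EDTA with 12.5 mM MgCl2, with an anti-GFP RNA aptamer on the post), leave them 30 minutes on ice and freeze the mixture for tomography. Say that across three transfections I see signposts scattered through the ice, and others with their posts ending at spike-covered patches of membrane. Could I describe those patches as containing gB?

My first thought is that origami signposts and RNA aptamers are developed in clean, magnesium-containing buffers, so I should ask what they rely on and whether these vesicles supply it. They need enough cations to stay folded, little nuclease, an accessible target and surroundings that don't attract DNA.

The vesicle buffer has no magnesium, which could loosen the helices or weaken the aptamer. However, some arrives with the signposts, 130 mM sodium provides screening, and the incubation is brief and cold. Pelleting through sucrose also removes most soluble nuclease. Serious damage would give me misshapen or unattached tags, whereas you describe recognisable ones docked by their posts.

Could such a large polyanion stick regardless of GFP? To mislead me, that sticking would have to account for most contacts and favour both the post tip and spiky membrane. These membranes are negatively charged, and physiological salt with diluted magnesium gives little opportunity for bridging. I would also expect indiscriminate adhesion to lay the broad sign against bare and spiky membrane alike. Although gB binds heparan sulfate and might attract DNA, even that would mark gB. The scattered signposts look to me like ordinary unbound excess, since nothing was washed away.

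So yes, I would describe those patches as containing GFP-tagged gB, checking in three dimensions that the posts end at the spike layer. Aptamer-free signposts or vesicles with untagged gB would document the specificity. I wouldn't claim that every spike is gB, or that unlabelled patches lack it.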